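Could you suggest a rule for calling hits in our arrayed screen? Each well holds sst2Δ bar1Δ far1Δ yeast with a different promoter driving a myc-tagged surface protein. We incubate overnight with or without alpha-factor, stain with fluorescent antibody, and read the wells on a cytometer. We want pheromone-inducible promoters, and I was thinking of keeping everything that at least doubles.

That cutoff could pass unregulated promoters. Pheromone can roughly triple displayed protein per cell in strains like yours regardless of promoter, even without FAR1. This boost depends on dose and Ste12, just as induction does.

Include matched PGK1 and TDH3 promoter strains and a stained, tagless strain under both treatments. Subtract the tagless background, divide by linear side scatter, and calculate treated over untreated. Both constitutive controls should land near one, or the correction is inadequate. Keep promoters clearly above those controls, and confirm them by measuring mRNA.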